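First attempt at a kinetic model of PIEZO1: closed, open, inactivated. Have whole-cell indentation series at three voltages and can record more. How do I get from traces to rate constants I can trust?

Record more first, ideally with cell-attached pressure clamp. Cells relax under a stationary probe, so poke decay probably mixes deactivation with inactivation, biasing your rates. How much is unsettled, so check by comparing decay under both stimuli.

1. At each voltage, record 500 ms suction steps to −80 mmHg, brief pulses for deactivation, one-second holds for residual current, and paired pulses 10 ms to 10 s apart for recovery. Patches adapt too, so include conditioning steps followed immediately by a strong test pulse, which only inactivated channels resist. In whole-cell, compensate series resistance by about 80%.
2. Make opening stimulus-dependent and inactivation and recovery voltage-dependent, enforcing detailed balance in any loop.
3. Simulate with the measured pressure or probe movement, stimulus relaxation and recording filter, in Myokit for example. Fit each stimulus type's traces simultaneously, using log rates from 50 or more starting points and allowing each cell its own amplitude and, for pokes, contact offset.
4. Check that you recover known rates from noisy synthetic data, bootstrap across cells, and predict an unfitted pulse train.

Opening rates will remain apparent values, since neither indentation nor pressure is tension. Add a state only if residuals consistently demand it.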